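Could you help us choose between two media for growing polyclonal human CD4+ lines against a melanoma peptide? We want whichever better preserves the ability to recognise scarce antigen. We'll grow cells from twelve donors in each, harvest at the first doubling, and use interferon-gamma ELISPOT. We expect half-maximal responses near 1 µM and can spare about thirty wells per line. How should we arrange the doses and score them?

Start from the fact that each well reports a total from many clones, which your media need not affect equally. A large change in one part of a total can look trivial once the other parts are added. Plant biologists meet this when they move seedlings onto the inhibitor fluridone: branching rises on old root and falls on new root, so the overall count can conceal both.

Your clones needn't oppose each other, since being outnumbered is enough. If one medium preserves a few very sensitive clones, they will add a low-dose tail to the curve while the majority sets the half-maximal concentration, or EC50. You could call the media equivalent and choose the one that loses the cells you want.

So titrate down to 10 pM, using 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM. Plate 30,000 cells per well in duplicate, with several no-peptide wells. Decide now to compare the lowest concentration giving at least twice background, before subtraction, with EC50 secondary. A medium that merely yields more responders will also lower that endpoint, so check that backgrounds are similar and that any tail survives scaling each curve to its top response.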